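How would you tell a poor performer from a poorly served one? Take mannan, a sugar polymer from yeast. Add carboxyl groups, and it seems to bind a certain immune protein badly. Supply more calcium, and some signal returns, while the original polymer gains nothing. The reason isn't settled.

Or take eggplant anthers, cultured to make embryos. On the customary medium, some genotypes give you only lumps of callus. On a dilute medium with different hormones, those same genotypes give embryos, though we can't say which change does it. Both times, the default lies far from what the newcomer needs.

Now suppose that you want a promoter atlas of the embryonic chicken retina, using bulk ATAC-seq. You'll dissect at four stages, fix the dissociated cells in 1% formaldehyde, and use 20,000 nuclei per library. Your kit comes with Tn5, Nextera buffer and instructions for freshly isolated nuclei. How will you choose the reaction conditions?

Your newcomer is the fixed nucleus, and your customary medium is the kit's 37 °C. Accept it untested, and you may write off faint promoters as closed.

The analogies can't tell you which way to turn the dial. That comes from human lymphoblastoid cells, where 55 °C gives fixed nuclei about one and a half times the enrichment at transcription start sites, while making native nuclei worse. You pay with more mitochondrial reads and a little enhancer coverage. For retina, treat this as a lead. Tagment portions of one fixed sample at each temperature for 30 minutes, and measure enrichment and mitochondrial fraction. Don't rely on the fraction of reads in peaks alone, because it can stay flat while promoters improve. If the hotter reaction wins, run all four stages at 55 °C.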